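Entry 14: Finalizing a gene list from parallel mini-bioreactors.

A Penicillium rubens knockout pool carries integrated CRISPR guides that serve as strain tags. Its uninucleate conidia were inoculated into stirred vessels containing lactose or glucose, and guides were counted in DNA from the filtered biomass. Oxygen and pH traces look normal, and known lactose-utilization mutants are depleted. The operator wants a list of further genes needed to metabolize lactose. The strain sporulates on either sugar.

Check: Plot gene fitness between replicate vessels. Submerged mycelium can yield correlations of only about 0.1 even when positive controls work.

Possible cause: Stirring cannot remix nuclei held within hyphae, so random differences among germlings may swamp the mutations' effects. Guide tags are as exposed to this as insertion barcodes.

Remedy: Move the competition onto agar and sample newly formed conidia, aiming for correlations around 0.6.

1. Raise fresh conidia on supplemented rich agar and reserve a starting reference.
2. Inoculate replicate minimal plates containing 1% lactose or 1% glucose.
3. Wait for mature new conidia, mix each replicate's harvest, and count guides.
4. Average log2(final guide share / reference guide share) per gene.
5. Accept scores below −1.5 with score/standard error below −3, against both the start and glucose. The glucose comparison removes general sporulation defects.

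Limits: Support comes from one insertion library in another mould, and the gain may partly reflect timing or reference preparation. Verify replicate agreement on a few plates first. Plates cannot substitute if submerged growth is itself your question.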